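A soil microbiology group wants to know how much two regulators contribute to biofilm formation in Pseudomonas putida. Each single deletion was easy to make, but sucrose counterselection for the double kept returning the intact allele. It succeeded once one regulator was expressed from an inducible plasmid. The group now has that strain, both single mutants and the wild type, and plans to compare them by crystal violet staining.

The usual approach is to keep the plasmid and omit inducer, but uninduced promoters leak. Approximately,

observed staining = null staining + residual protein effect + plasmid and antibiotic effects.

Residual protein pulls the reading toward the single mutant, while the last term can have either sign. Replicates remove neither bias. Removing the plasmid removes both, provided the cells survive. They may well survive, because biased recombination or slightly slower growth can also defeat counterselection.

Therefore, freeze the strain and passage independent cultures in rich medium without antibiotic or inducer, diluting 1:1,000 daily for several days. Replica plate colonies from each passage and keep the earliest antibiotic-sensitive clones. Confirm both deletions and plasmid loss by PCR.

Survival could reflect a suppressor, so sequence the parent, plasmid carrier and cured clones. For any additional mutation, express the intact gene and see whether growth suffers, then disrupt it alone in the parent and check biofilm formation.

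Measure staining and growth beside plasmid-free controls, without either additive. Reserve depletion for mutants that resist curing, become very sick or need suppressors.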